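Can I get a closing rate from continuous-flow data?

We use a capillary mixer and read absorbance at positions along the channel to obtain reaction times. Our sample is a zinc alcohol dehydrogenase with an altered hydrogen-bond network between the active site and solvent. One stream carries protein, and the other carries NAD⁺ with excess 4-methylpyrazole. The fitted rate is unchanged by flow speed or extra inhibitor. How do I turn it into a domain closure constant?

Taking that rate as closure could make a normally moving domain look sluggish. Your inhibitor captures the closed complex and then sheds a proton, through the very network you altered. This first-order step would be indifferent to both flow speed and extra inhibitor, so your controls cannot exclude it.

Switch detection to tryptophan fluorescence, exciting at 295 nm, and record separate series with your inhibitor, trifluoroethanol (deprotonation but no adduct) and caprate (already an anion). Vary NAD⁺ and ligand in each series, and include the parent enzyme.

Convert position to time and extrapolate the rates to saturation in both reagents. A large deficit relative to the parent with only one ligand points to that ligand's chemistry, whereas agreement supports your existing assay.

Next, fit all profiles for the quickest ligand together by integrating E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺, where A is NAD⁺, F is closed enzyme and L is ligand. Assign each enzyme species a fluorescence factor. EA ⇌ FA gives your estimate, assuming ligands bind after closure. Discard any model that needs very different constants there for different ligands.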